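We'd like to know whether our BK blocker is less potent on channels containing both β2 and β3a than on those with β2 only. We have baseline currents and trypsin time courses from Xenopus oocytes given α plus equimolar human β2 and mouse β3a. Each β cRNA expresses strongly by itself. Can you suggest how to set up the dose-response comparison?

Reinject with 4-, 8-, 12- and 24-fold β3a excesses before testing the blocker. Equimolar oocytes behave essentially like β2 alone, however well β3a expresses separately, so you could miss a real potency difference.

Keeping stocks and oocyte batch constant, fit all digestion curves together using the effective β2 fraction p = sQ2/(sQ2 + Q3), where Q denotes injected amount and s is one shared β2 advantage. Expect roughly four or more. Compare mixed and segregated assembly on that basis. If mixing fits better, test your blocker at Q3/Q2 = s, where the subunits are equally represented.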